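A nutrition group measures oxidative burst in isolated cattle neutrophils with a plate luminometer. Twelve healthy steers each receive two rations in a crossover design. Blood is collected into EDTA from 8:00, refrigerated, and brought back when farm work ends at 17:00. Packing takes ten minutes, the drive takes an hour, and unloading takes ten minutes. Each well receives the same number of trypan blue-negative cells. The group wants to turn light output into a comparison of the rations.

Start from what produces the light. Approximately, signal = N × [f × a + (1 − f) × b], where N is the number of neutrophils plated, f is the non-apoptotic fraction, and a and b are the outputs of healthy and apoptotic cells. Ration effects on a are the target, but b is generally lower, so the signal also depends on f.

Counting with trypan blue fixes N without fixing f, because early apoptotic cells exclude dye. In chilled blood, f stays near nine-tenths for three hours, approaches four-fifths around six, and keeps falling. ACD does not prevent this. A nine-hour wait therefore makes the luminometer report storage damage along with diet.

The remedy is to begin isolation within three hours of the first draw:

Bleeding window = 180 minutes − packing − travel − handover − margin.

With a 20-minute margin, that gives 180 − 10 − 60 − 10 − 20 = 80 minutes. Finish bleeding by 9:20 and send a driver, matching delays across rations and periods.

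The limit rests on little data, so compare paired tubes isolated immediately and at your longest delay, counting neutrophils negative for both annexin V and propidium iodide.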